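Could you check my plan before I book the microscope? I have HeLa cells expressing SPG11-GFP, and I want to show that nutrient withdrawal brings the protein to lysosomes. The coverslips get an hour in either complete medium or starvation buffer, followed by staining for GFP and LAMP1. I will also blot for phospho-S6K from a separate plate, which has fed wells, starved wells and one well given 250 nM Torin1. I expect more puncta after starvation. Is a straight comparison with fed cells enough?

The usual approach is to confirm starvation by the loss of phospho-S6K and expect more recruitment. Its flaw is that the blot cannot show where mTORC1 sits. That matters when the imaged cells receive an mTOR inhibitor, which traps mTORC1 on lysosomes and pushes AP-5/SPG11/SPG15 below its fed level, possibly through competition.

Your Torin1 goes only into a well for the blot. The cells you image are simply fed or starved, and starvation releases mTORC1, so your prediction and comparison are sound.

1. Fix and stain both sets together, amplifying GFP with an antibody if the fed signal is dim.
2. Acquire all images with the same settings.
3. Count LAMP1-associated SPG11 puncta per cell using one threshold, and keep cells that have none.
4. Divide the starved mean by the fed mean within each independent replicate. Expect a ratio above one.

Use the Torin1 lane as you normally would, to show what full loss of S6K phosphorylation looks like. You can book the microscope without adding any conditions.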